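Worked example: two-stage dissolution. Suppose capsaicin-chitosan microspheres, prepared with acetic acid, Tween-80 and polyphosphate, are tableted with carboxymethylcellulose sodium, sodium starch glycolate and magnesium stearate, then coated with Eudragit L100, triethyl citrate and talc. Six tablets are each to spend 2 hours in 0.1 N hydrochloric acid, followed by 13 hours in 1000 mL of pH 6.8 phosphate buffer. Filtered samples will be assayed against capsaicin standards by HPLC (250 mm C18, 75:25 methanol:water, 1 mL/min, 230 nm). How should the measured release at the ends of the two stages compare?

Detection at 230 nm is not very selective, so it is worth asking whether anything else in the tablet could be counted as capsaicin. It would have to both absorb appreciably and elute at the same time. In 75% methanol on this column, capsaicin is retained for roughly twice the solvent-front time or longer. Acids and salts emerge at the front, while chitosan, the cellulose and starch derivatives and Eudragit absorb weakly and are largely unretained or filtered out. Talc and magnesium stearate stay on the filter, triethyl citrate absorbs weakly and elutes earlier, and residual Tween is diluted into a litre. The capsaicin peak can therefore be taken as a measure of release.

During the acid stage, the carboxyl groups of Eudragit L100 remain protonated and the coat stays insoluble. This shields the chitosan, which would otherwise swell or dissolve in acid. Release at 2 hours should be undetectable or a few percent, within the usual enteric limit of 10%.

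At pH 6.8, above the polymer's threshold of about pH 6, the coat ionises and dissolves. Water enters, the core swells and breaks up, and capsaicin diffuses gradually from the cross-linked microspheres.

Measured release should thus be far higher at the end of the buffer stage: almost none after 2 hours in acid, against a substantial fraction, probably most of the dose, after 13 hours in buffer. The exact percentage depends on the matrix.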